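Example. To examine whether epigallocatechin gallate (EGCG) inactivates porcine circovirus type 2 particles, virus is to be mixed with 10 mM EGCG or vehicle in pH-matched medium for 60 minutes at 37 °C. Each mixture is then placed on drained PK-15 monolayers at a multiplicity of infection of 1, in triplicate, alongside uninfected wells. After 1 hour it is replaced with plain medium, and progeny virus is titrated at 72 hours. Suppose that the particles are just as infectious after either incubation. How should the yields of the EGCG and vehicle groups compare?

If the particles are equally infectious, any difference in yield must come from what happens to the cells. The mixture goes onto drained monolayers without dilution or removal of the compound, so one group of cells spends the whole adsorption hour in nominally 10 mM EGCG.

Could a single hour matter when the harvest is three days later? It might not with a trace of compound, but 10 mM is about 4.6 mg/mL, roughly a hundred times the concentrations at which EGCG commonly begins to affect cultured cells. EGCG binds surface proteins and membranes, which can hinder attachment and entry, and it generates hydrogen peroxide as it oxidises in medium. Changing the medium will not restore the missed infections or reverse cell injury, and circovirus needs healthy, dividing cells to replicate. The vehicle group shares none of this exposure, and matching the pH does not prevent it.

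To test the particles themselves, separate them from free EGCG before inoculation, processing the vehicle sample identically. Include a control in which EGCG is added just before that separation, and check viability in uninfected cells given the same residual dose.

As designed, the EGCG group should yield less virus than the vehicle group, probably much less, even though no particles were inactivated.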